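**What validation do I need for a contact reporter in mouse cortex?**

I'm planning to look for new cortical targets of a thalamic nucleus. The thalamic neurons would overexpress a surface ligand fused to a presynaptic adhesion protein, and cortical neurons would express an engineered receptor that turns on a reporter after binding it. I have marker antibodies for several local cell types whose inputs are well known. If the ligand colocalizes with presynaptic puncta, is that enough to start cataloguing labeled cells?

**Best answer:** No, you also need to see whether cells that should stay dark do. In the fly antennal lobe, an overexpressed neurexin fusion reaches active zones and can nevertheless label neurons of the wrong glomeruli, probably through ligand displayed outside synapses. Your cortical construct might do likewise. Results aren't uniform across labs, so test it in your own preparation.

Use your markers to pick one known partner type and one known non-partner type lying among the thalamic axons, and verify that both express the receptor. Run your fusion alongside separate synaptobrevin and syndecan fusions. In the fly lobe, those two label uniglomerular neurons only in donor glomeruli, at the cost of missing some partners. For each ligand, compare the labeled fraction of both cell types with that in animals lacking the ligand driver.

If non-partners exceed background, try a different domain or less ligand and repeat. Catalogue cells with whichever construct labels the partners and leaves non-partners at background, and confirm new targets by paired recordings or electron microscopy before claiming them.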